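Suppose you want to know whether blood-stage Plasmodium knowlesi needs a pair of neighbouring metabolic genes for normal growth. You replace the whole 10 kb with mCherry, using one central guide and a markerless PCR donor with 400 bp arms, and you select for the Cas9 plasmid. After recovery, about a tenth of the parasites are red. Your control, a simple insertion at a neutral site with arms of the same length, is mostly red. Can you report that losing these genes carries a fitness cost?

These percentages arise from a contest among survivors. Plasmodium has no canonical end joining, so the parasites that grow back have mostly either repaired from the donor or escaped cutting. Even infrequent repair can therefore supply a fair share, which probably explains why editing fades only gradually as arms move away from the cut.

Your control's arms touch the cut, whereas your deletion's arms are 5 kb away. With 400 bp arms, that alone can take you from about three quarters edited to one or two in ten. You have no evidence of a fitness cost yet.

Before reaching for another guide, rebuild the donor with arms of 800 bp or more. For a harmless deletion, expect around half to be edited, though that benchmark is thinly supported and your locus may differ. Wait two to three weeks, measure the red fraction p, and clone promptly, because slow growers get overtaken. Screen at least ln(0.05)/ln(1 − p) clones, verifying both junctions and loss of the genes. Then compare their multiplication with the parent's. That measurement answers your question.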